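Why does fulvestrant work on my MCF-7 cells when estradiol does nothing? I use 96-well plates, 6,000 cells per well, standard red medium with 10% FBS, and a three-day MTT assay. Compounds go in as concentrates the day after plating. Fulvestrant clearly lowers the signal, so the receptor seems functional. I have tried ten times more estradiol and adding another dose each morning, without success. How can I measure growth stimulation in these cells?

Everything you have tried leaves the original medium on the cells, and that is probably the trouble. They secrete factors, still unidentified, that encourage growth while reducing the response to estradiol. Adding hormone cannot clear them, and topping up the wells will not rescue the assay either.

People often read your pattern as proof that the receptor is already saturated. It is not proof. Estradiol in 10% serum medium is only around 7 pM, and the dye matters little.

Try this instead.

1. Drop to 10,000 cells/mL, which is 1,000 cells per 100 µL well, and wait overnight.
2. Premix your treatment in warm, unused medium. For 1 nM, use 5 µL of 1 µM estradiol per 5 mL. Give controls equal solvent.
3. Aspirate virtually all of the seeding medium, handling only a few wells at once, and promptly add 100 µL of premix down the side.
4. Make the same complete change every 24 hours, in the controls too. This step and the sparse seeding matter most.
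5. Express the result as (treated − blank)/(vehicle − blank), always using vehicle wells handled the same way.

Start with a pilot of 1,000 and 6,000 cells per well, each with and without changes, read at 48 and 72 hours. Pick the setup in which stimulation persists and the cells still have room. You need this check because the method comes from one lab, mainly in 12-well plates, and subclones differ. Back up MTT with cell counts, and look at the wells, since changed controls tend to grow more slowly and you must tell that apart from cells being washed off.

Optimize your fulvestrant assay separately, because low density and daily changes tend to weaken its inhibition. If you later need true estrogen deprivation, you will still need stripped serum.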